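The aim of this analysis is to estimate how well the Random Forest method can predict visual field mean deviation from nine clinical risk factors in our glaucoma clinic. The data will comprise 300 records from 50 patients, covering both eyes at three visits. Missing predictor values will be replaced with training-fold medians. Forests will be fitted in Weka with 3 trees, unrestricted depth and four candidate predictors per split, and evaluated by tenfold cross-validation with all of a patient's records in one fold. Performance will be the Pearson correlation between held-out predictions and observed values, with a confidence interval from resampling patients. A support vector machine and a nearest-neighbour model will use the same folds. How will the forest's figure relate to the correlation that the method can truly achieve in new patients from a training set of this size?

The correlation responds to how much of the variation in held-out predictions tracks mean deviation. Patient identity could mimic that signal, since eyes and visits are correlated, but keeping each patient in one fold blocks this route, and training-fold imputation avoids leakage too. If the predictors carried no information, the correlation would lie near zero or slightly below it. Training on 45 patients instead of 50 adds only slight pessimism.

Real signal can, however, be hidden by the forest's own randomness. Each unrestricted tree fits a bootstrap sample with random candidate predictors, giving very noisy predictions. The method relies on averaging that noise away, and three trees leave a third of its variance. This widens the spread of predictions without increasing their covariance with the outcome, so it systematically lowers the correlation.

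If V is the variance of predictions from a very large forest and W is the variance between trees for a given record, the correlation shrinks by approximately the square root of V/(V + W/3). For the loss to stay below 5%, W would have to be under about a third of V. With few patients and modest clinical predictors, W is more plausibly one to three times V. That gives a rough factor of 0.7 to 0.87, so an achievable correlation of 0.50 would appear as about 0.35 to 0.43. With 100 trees, the loss would be only around 1%. Resampling patients cannot repair this, because it reuses the same noisy predictions.

The figure will therefore probably understate what Random Forest can achieve, although it is a fair estimate for a three-tree model. It will also handicap the forest against the support vector machine and nearest-neighbour model. The forest should be refitted with at least 100 trees, preferably about 500, keeping the same patient-level folds and confirming that the correlation has levelled off.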